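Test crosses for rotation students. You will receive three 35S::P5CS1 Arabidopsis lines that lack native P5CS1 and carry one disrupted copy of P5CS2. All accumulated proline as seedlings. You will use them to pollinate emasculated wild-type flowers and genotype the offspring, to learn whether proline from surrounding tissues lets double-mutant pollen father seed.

1. Sow wild-type and untransformed mutant donors alongside your lines, and divide each into salt and water groups. This separates the transgene's contribution from that of salt.
2. From first flowering until your last cross is finished, give the salt groups 100 mM NaCl (5.84 g per liter) twice a week. This is the critical step. The transgene can switch off as plants flower, and salt can recover floral proline in lines you would otherwise discard.
3. Before crossing, measure proline in three or more inflorescence samples per group, as the evidence for recovery is narrow. Proceed when salted transgenics clearly surpass salted mutants and come near watered wild type. Donors still short of proline cannot answer the question.
4. Confirm that salted wild type sheds normal pollen. If it does not, use less salt.
5. Take pollen from flowers that formed after dosing began, since older ones missed the treatment.
6. Divide p5cs2 carriers by offspring genotyped. Expect almost none without rescue and half with complete rescue. Cross a pollen-specific P5CS line too, to show that you can detect success.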